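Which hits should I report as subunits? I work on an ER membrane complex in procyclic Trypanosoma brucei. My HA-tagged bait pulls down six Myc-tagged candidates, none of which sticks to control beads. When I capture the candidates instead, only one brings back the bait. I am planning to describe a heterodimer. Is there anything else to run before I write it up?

Don't discard the other five, because authentic subunits can fail reverse IPs. Run mildly solubilized membranes on native PAGE, probe both tags, and count your hits as subunits if they reproducibly co-migrate with the bait. Include untagged cells, since anti-HA can light up a band near 720 kDa in procyclics. Where a candidate shows no band, try progressively less detergent before retagging, rejecting it or labeling it merely associated. Detergent can peel off one subunit while the others stay together. Reports differ among labs, so validate this on a known member.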